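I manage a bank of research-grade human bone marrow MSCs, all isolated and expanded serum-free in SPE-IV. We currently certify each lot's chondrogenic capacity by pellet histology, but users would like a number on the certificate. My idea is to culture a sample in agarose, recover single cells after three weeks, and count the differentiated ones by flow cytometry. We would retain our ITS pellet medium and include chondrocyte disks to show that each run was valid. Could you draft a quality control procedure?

Your procedure needs one change above all: the induction medium should contain 5% SPE-IV from the first day to the last. Otherwise you risk rejecting good lots. MSCs prepared like yours can differentiate well as pellets yet die in agarose on the same medium. Chondrocytes tolerate those conditions, so your control would pass and the lot would take the blame. The supplement keeps MSCs viable and lets them differentiate. Nobody knows which component is responsible, so do not list ITS+ as an equivalent.

1. Make the assay medium from high-glucose DMEM, 5% SPE-IV, 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.
2. Sample each lot at first passage. Prepare 100 µL disks of 2% low-melting agarose containing 9 million cells/mL, and keep them in 24-well plates.
3. Renew the medium on each of the first three days, then at intervals of two to four days.
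4. At about day 10, score live/dead staining in whole disks, alongside matched disks lacking SPE-IV. Evidence for the supplement comes from just one laboratory and one concentration, so make this part of your validation. If you ever change expansion medium, test doses around 5% for both viability and conversion.
5. Recover cells on day 21 using 500 µL of 100 U/mL agarase per disk for one hour at 37°C.
6. Label with a fixable viability dye and then an integrin α10 antibody. Fix, permeabilize and label procollagen IIB.
7. Certify the percentage of live cells expressing IIB, the cartilage-specific isoform. Keep α10 as supporting information, since it misses many converted cells.

Do not fail a lot because about half the recovered cells are dead, as recovery itself may cause this. Take culture viability from the whole disks. Nor should you require collagen II matrix, because the protein may not yet have been deposited.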